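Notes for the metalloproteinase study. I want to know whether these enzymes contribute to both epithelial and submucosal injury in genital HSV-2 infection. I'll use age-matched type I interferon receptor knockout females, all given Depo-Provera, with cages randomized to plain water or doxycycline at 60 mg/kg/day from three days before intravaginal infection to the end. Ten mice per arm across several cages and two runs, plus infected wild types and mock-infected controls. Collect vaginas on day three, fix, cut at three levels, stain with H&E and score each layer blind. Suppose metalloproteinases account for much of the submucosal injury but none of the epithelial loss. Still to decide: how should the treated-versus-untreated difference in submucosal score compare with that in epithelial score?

The comparison depends on what doxycycline does besides inhibiting metalloproteinases. If it suppressed HSV-2, both layers could improve simply because the infection was lighter. However, it is not an established inhibitor of HSV replication at the exposures that drinking water provides, and it would take a substantial drop in infection to rescue the epithelium of these highly susceptible mice. I think that unlikely, and titres from vaginal washes would check it cheaply.

Doxycycline also alters the vaginal flora and can dampen inflammation. Bacteria entering an eroded surface could add to the injury, so some protection might be antibacterial. By day three, though, epithelial loss should be driven mainly by lytic viral replication, and bacteria would have to cause a large share of it to erase the contrast between layers. This limits how firmly you can attribute protection to metalloproteinases, but it is unlikely to change the pattern.

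The water itself matters because doxycycline is bitter, degrades in light and may be drunk less as mice sicken. Three days of pretreatment and an early endpoint limit that problem, so fresh, shaded bottles and measured intake should suffice, although inhibition will probably be partial. Depo-Provera thins the epithelium, and fixation and cutting can detach it, but both arms share these effects and your mocks show the baseline.

Under your supposition, the treated-versus-untreated difference should be clearly larger for the submucosa. Treated knockouts should have lower submucosal scores, moving partway towards infected wild types, while epithelial scores stay about equally high in both arms. Score submucosal structural damage separately from infiltrate, since inflammatory cells may persist while the matrix is spared. When interpreting real data, check that the epithelial score isn't at its ceiling, and use a non-antibiotic metalloproteinase inhibitor if you want to secure the mechanism.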